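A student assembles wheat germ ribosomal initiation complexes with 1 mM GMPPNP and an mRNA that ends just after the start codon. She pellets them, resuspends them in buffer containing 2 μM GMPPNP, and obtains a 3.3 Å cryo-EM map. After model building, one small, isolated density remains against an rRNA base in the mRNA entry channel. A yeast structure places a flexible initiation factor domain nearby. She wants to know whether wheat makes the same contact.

**1. Which candidate should she test first, and why?**

She should test GMPPNP. Her short mRNA leaves the entry channel vacant, exposing stacking surfaces and basic residues that can hold a free nucleotide. To find such candidates, list every reagent at its highest concentration during preparation, then list the sites the design has emptied.

The final buffer is a poor guide. The actual concentration is approximately C = C_buffer + f × C_assembly, where f is the fraction of the final volume carried over. If f were 0.02, her nominal 2 μM would be 22 μM. Nor can the occupancy formula C/(C + Kd) exclude the nucleotide, because it assumes equilibrium and a known affinity.

**2. How should she distinguish it from the yeast domain?**

She should measure the density against a nucleotide elsewhere in her map. A nucleoside triphosphate is about 0.5 kDa, whereas a 70-residue domain is about 8 kDa and should show secondary structure. Density that is domain-sized or continuous with a chain calls for protein or RNA first.

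If it is isolated and nucleotide-sized, she should fit GMPPNP, even if the intended GTPase site is already filled. She should look for a flat, stacked base and phosphates near basic residues or magnesium. She should then compare other additives and ions, refining against one half-map and checking against the other. Before borrowing the yeast assignment, she must check that the domain itself is conserved in wheat.

**3. How should she check and report the result?**

She should compare related maps at matched resolution, expecting the density where GMPPNP was supplied and the channel is vacant. Evidence for such retention is thin and its frequency is unknown, so the direct test is to omit or substitute the reagent. If the fit holds, she should report density consistent with GMPPNP, probably resulting from reconstitution at 1 mM, and draw no mechanism from it. Ambiguous density stays unmodeled.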